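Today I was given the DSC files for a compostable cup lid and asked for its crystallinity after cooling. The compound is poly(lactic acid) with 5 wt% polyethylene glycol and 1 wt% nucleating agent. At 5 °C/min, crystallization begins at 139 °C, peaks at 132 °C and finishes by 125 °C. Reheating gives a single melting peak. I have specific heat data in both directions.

A rushed answer would come out low if I counted the additives as PLA, so I must divide the heat by 0.94.

Could I also pick the wrong crystal form? That happens when PEG-rich blends crystallize below 100 °C. They can form α there, yet get labeled α′ because of the temperature and a pre-melting exotherm from crystals gained during reheating. This lid finishes crystallizing by 125 °C, though. Above 120 °C, the usual assignment is α, and I can use it throughout without splitting anything into two forms.

I will take the blend's liquid heat capacity as my baseline, integrate the excess from the melt down to each temperature, and apply the mass correction to get H(T). Then I will divide by Δhα(T) = 45.7 + 0.74T − 0.0011T², with T in °C, which is about 121 J/g at 125 °C. I will report the largest ratio and name the calibration. Before sending it, I will check that heating and cooling give matching H just above the glass transition.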